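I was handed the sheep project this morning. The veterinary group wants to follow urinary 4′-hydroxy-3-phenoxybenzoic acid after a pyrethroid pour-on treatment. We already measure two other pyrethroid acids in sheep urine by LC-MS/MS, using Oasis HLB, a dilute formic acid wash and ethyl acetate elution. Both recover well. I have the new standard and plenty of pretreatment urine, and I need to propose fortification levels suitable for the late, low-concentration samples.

Most people would start by copying the levels for the other two acids, with a small allowance for loss. But acidity alone doesn't predict recovery. This metabolite also has a phenol group, and with our wash and eluent I should budget for only about a tenth coming back from HLB. The late samples could all look negative. That estimate has little evidence behind it and may not carry over to sheep, so I need my own numbers.

My main job is therefore to put HLB beside Bond Elut Plexa, which can recover this compound almost completely. Each gets blanks, three portions of pooled urine fortified before extraction and three fortified afterwards. I'll include everything we report, as Plexa isn't always better and can lose polar neutrals badly.

Recovery will be the before area divided by the after area, times 100. If the pretreatment urine already contains the metabolite, I'll use a labeled analog. Anything well over 100% will send me looking for interference.

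I'll also save the load effluent and wash, then elute again with ammoniated methanol. Finding the compound in the early fractions would mean it wasn't held well enough. Finding it in the second eluate would mean ethyl acetate left it behind, and HLB might work with another eluent.

Either way, I'll fix a big loss in the extraction itself, because heavier fortification would only make my controls look better. If I must compromise, the analytes needing the lowest limits win, and the poorly recovered ones get their own labeled standards.

Next I'll step up the wash methanol by five percentage points at a time and keep the last strength that costs no analyte. Finally, I'll check low-level precision and divide post-extraction spike areas by solvent standard areas in both watery and concentrated urines. That matrix factor, multiplied by recovery, will determine the levels I propose.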